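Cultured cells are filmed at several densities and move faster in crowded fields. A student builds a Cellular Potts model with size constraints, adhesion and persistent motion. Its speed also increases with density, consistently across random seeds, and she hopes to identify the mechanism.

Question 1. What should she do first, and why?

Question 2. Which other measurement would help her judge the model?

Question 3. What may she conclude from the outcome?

Answer 1. She should rerun every density with connectivity enforced and nothing else altered, counting each cell's connected components in both versions and allowing for periodic boundaries. A Potts cell is merely a collection of pixels sharing a label. Under propulsion it can come apart and filter through its neighbours, which exaggerates speed in crowds. Consistent seeds offer no protection because all share the same rules.

Answer 2. She should compare persistence in the films and simulations. With e as the unit direction of travel, she computes C(τ) = ⟨e(t)·e(t+τ)⟩ and fits φ·exp(−τ/τp), leaving out lag zero. Simulated speed that climbs while τp does not is a warning sign.

Answer 3. If the increase disappears or reverses when fragmentation stops, she should regard it as an artefact, provided isolated cells still migrate realistically. The constraint rejects moves, so recalibration may be needed. If the increase survives in whole cells, she can remove ingredients one at a time to locate its cause. Even then, she has shown only that the mechanism is sufficient.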